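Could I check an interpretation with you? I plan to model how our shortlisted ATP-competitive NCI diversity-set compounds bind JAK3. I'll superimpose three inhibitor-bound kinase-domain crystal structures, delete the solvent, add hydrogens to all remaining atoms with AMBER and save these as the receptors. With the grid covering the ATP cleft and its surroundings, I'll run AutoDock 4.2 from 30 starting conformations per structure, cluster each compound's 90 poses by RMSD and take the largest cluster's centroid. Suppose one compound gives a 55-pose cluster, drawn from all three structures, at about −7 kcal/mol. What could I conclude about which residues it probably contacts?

AutoDock scores a ligand against grids calculated from every atom in the receptor file. Any occupied space becomes strongly repulsive, whether the atoms belong to the protein or to something bound to it. Your structures start with inhibitors in them, and you delete only the solvent before adding hydrogens to everything left. As written, then, all three receptors still have an inhibitor filling the ATP site.

Your compounds would be unable to reach the adenine pocket or make the usual hinge hydrogen bonds. Because the grid includes the surroundings, the runs would still return poses, probably at the mouth of the cleft, in a neighbouring groove or packed against the retained inhibitor.

Does getting 55 of 90 poses from all three structures rescue it? I don't think so. All three share the obstruction, so they could easily agree on the best remaining surface. A score of −7 kcal/mol is also plausible for such a site, given a typical scoring error of roughly 2 to 3 kcal/mol. I would normally wonder whether the search and scoring can find the real pose, but here the site where an ATP-competitive compound most likely binds is excluded before the search begins.

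So you couldn't conclude anything reliable about its contacts from that cluster. Check the receptor files, remove the inhibitors and rebuild the grids. Then redock each crystallographic inhibitor from a randomized conformation, and cross-dock it into the other two structures, looking for the largest cluster to fall within about 2 Å of the experimental pose.

If that works, rerun your compounds and inspect the actual pose nearest each centroid. Contacts that recur across the three structures, for example with the hinge residues Glu903 and Leu905, would then be reasonable predictions to test with analogues or mutations.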